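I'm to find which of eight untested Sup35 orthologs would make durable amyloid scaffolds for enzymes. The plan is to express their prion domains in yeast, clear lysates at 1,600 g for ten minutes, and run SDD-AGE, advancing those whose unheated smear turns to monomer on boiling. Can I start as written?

The usual fear is pelleting the aggregates, but this spin is gentle. What bothers me is eliminating candidates for not resembling a reference, when resemblance isn't what we need. That selects for the ordinary and can lose the best. Drug modellers who keep only receptor models reproducing a crystal's binding pose can throw away their best screening model.

My reference is the heat-sensitive yeast prion, so I could be discarding exactly the toughest scaffolds.

At least one divergent Sup35 makes amyloid that partly outlasts boiling, and its prion domain won't enter the gel until boiled, probably because the assemblies are too big. Mine might do likewise, so I'll change the scoring first. Each sample gets two aliquots in 1% SDS, seven minutes unheated or boiled, with a heat-sensitive control to confirm the heating. Anything with a polymer smear in either lane advances to thioflavin T and hexanediol tests.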